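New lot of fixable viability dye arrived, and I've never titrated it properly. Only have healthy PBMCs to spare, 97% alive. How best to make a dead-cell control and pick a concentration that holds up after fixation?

Heat half your PBMCs at 65°C for five to ten minutes, chill on ice, and mix 1:1 with untreated cells.

Try five twofold dilutions spanning the recommended one, typically 1:250 to 1:4,000, plus an unstained tube. Use your usual cell number and volume, staining for 20 minutes in the dark in protein-free PBS, since protein consumes the dye. Wash with serum-containing buffer, then run your actual fixation and permeabilisation protocol before acquiring.

Pick the lowest concentration giving near-maximal separation, with dead cells on scale and live cells close to unstained. Keep the scatter gate wide, because dead cells shift. If samples normally wait overnight, reread the tubes next morning, and if you'll be staining tissue digests, confirm on the first one, as they may need more dye.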